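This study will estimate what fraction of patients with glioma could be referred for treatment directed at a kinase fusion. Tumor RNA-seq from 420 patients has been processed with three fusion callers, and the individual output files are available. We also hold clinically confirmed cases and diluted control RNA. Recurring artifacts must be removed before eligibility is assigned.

Caller agreement will be assessed before recurrence. A pooled count would let one program's repeated errors disqualify a real kinase fusion and understate eligibility.

After harmonizing names, we will match unordered pairs, preserving each caller's orientation, breakpoints and reads. Candidates will need two callers in one sample. Recurrence will be the number of other patients meeting that rule divided by 419. Pairs above 10% will be excluded, once we confirm that this is well above our commonest driver's prevalence.

Frequencies will also be tabulated by caller. Where only one is high, that vote will be discounted and the remaining evidence reviewed.

We will exclude likely read-throughs (same strand, under 200 kb apart) and require four reads from at least one caller. Known pathogenic pairs will bypass filtering with two votes or receive manual review with one. Events few callers detect will be assessed separately.

Because the recurrence rules lack broad validation, we will first trace losses in our confirmed cases and dilutions, with and without the bypass. Eligibility will then be patients with a reviewed, targetable fusion divided by 420.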